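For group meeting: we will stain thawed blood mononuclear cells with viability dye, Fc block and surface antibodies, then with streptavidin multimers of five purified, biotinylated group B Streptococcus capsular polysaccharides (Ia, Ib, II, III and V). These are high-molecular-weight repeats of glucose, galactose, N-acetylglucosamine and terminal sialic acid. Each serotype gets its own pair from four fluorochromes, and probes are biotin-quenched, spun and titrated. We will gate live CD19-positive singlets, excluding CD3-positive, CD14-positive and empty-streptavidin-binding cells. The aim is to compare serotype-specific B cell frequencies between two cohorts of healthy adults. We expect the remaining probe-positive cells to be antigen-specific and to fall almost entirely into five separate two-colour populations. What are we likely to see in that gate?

If the probes bind only serotype-specific receptors, I should see five rare populations, each positive for exactly two colours. Four fluorochromes give six pairs, so the spare pair should be almost empty.

What else could get into the gate? Dead cells, monocytes, T cells and streptavidin binders are excluded. Quenching limits exchange between probes, and spinning limits aggregates. Dual labelling should remove most fluorochrome-specific cells. But none of this removes a B cell that binds the sugar itself without distinguishing serotypes, because empty streptavidin carries no sugar.

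That matters because these five antigens are closely related. They all display terminal α2,3-linked sialic acid on galactose, and Ia and Ib differ by just one linkage in the repeat. Each long chain carries many copies, and multimerisation adds more, so even weak recognition could give stable staining.

Are there B cells able to bind that way? CD22 comes to mind, but it prefers α2,6 linkages, so I can't assume it will. Other sialic acid-binding lectins remain possible, and Fc block wouldn't stop them. Low-affinity, glycan-reactive or polyreactive surface IgM is also a strong candidate. Truly specific cells in healthy adults should be rare, perhaps around one in ten thousand B cells, so broad binding by just 0.1% would outnumber them tenfold. Titration could reduce that, but would also lose weak specific cells.

A cell binding two serotypes would show three or four colours, and one binding all five would show four. Dim broad binders could cross threshold only in the two brightest channels and pass as serotype-specific. The spare pair would reveal some of this, but might involve the wrong channels. A cohort difference could then reflect nothing more than different proportions of broadly binding cells.

So I expect a substantial, possibly dominant, three- and four-colour population, probably smeared along diagonals, with smaller true two-colour populations beside it. I'll tell the group that probe-positive can't yet be read as serotype-specific. We should count only cells positive for their assigned pair and negative for both other colours, reporting the multicolour cells separately. Before comparing cohorts, we should validate those gates on a few donors, requiring that excess unlabelled matching polysaccharide blocks each population while the other serotypes largely spare it.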